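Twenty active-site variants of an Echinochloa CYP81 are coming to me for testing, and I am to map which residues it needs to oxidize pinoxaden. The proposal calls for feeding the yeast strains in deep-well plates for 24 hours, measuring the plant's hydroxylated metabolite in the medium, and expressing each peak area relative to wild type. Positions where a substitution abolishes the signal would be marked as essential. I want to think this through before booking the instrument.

Above all, I must measure the carboxylic acid, at [M+H]+ 347.160. That is what these cultures give from pinoxaden after a day, while the alcohol is undetectable in the medium. Under the proposed readout, even wild type would look inactive, and I would be dividing noise by noise.

I will still record the de-esterified alcohol at 333.181 and the aldehyde at 331.165, in case a substitution changes the products. Every plate gets wild type and empty vector, with a sample near 3 hours as well as the final one. I will verify the acid by MS/MS and check expression before blaming a weak signal on catalysis.

Variants with no product need a second look in microsomes at the same pinoxaden concentration, as live cells can miss real activity. Tralkoxydim can tell me whether a variant still works at all, but a positive there does not prove that its pinoxaden blank is real.

I will build the map on P450-dependent acid, note any other products, and call a variant inactive only when both assays lack both alcohol and acid.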